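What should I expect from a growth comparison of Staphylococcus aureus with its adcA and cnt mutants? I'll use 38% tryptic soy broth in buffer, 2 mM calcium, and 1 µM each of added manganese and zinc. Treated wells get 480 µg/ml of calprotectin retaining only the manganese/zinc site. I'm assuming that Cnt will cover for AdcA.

Removing a binding site invites caution, because whatever it used to hold may disturb an uptake route. With zinc-only calprotectin, released manganese or iron probably hampers Cnt's metallophore, giving adcA mutants a defect absent with wild-type protein.

That requires losing the site that binds those metals, and your variant keeps it. The site you lack binds just zinc, so manganese and iron are still captured.

Your assumption is reasonable, then. Expect the adcA mutant to grow about as well as its parent and the cnt mutant to be sensitive, as with wild-type protein. Run the plate as planned, normalise each strain to its untreated wells, and report the results under the variant's name.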